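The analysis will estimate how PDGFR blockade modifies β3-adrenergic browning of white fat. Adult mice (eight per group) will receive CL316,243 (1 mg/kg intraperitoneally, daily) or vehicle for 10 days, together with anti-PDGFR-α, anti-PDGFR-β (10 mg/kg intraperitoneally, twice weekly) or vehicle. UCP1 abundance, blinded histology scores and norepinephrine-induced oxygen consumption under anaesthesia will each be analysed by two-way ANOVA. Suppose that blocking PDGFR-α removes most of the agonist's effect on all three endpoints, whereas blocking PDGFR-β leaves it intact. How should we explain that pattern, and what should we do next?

Suppose we credit progenitor signalling and turn out to be wrong. What could our controls have missed? One candidate is antibody damage to vessels that starves the fat of blood. But pericytes depend chiefly on PDGFR-β, and blocking that receptor leaves browning intact. We would need a severe, α-specific perfusion defect within ten days in adult tissue, which is unlikely. Poor delivery during the norepinephrine challenge also wouldn't explain the lost UCP1 and histological change.

A more plausible gap is that our endpoints don't identify where the beige cells came from. PDGFR-α marks stromal progenitors, but existing adipocytes can also turn beige, especially in inguinal fat, and whole-body oxygen consumption includes classical brown fat. That limits the cellular interpretation without undoing the receptor result.

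Provided the agonist-by-antibody interaction supports it, we should conclude that CL316,243-induced browning depends largely on PDGFR-α, most likely through stromal progenitors that become beige adipocytes or support their appearance. PDGFR-β appears dispensable under this regimen. Next we should combine inducible Pdgfra lineage tracing and EdU labelling with adult, progenitor-specific receptor deletion. Alongside that, we can include isotype IgG, confirm that the β antibody engaged its target, and check interscapular UCP1.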